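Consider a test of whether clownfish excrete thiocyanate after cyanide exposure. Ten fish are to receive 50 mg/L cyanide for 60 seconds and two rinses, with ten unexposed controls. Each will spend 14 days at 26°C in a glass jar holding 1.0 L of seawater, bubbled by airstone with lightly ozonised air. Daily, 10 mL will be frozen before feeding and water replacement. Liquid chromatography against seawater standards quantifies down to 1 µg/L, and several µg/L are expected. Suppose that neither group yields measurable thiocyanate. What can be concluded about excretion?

Any excreted thiocyanate must survive up to a day in the jar. It is a nonvolatile anion at seawater pH and has little affinity for glass or airstone material, so stripping and adsorption should be negligible. Freezing should preserve it, and seawater standards account for salt effects on measurement.

The ozone, however, does more than keep the water clean. It oxidises thiocyanate rapidly and also converts seawater bromide, present at roughly 65 mg/L, into hypobromous acid and hypobromite, which attack thiocyanate too. Several µg/L amounts to only about 0.1 micromole per jar. Even allowing for several oxidant equivalents and competing demand from fish waste, tens of micrograms of ozone daily could plausibly remove it. Light continuous ozonation can readily supply that much. Standards that never enter the jars would look normal, and unexposed fish would be negative either way.

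Nothing can therefore be concluded about whether the fish excrete thiocyanate, because it would probably be destroyed before sampling. The experiment should be repeated with plain air and seawater free of residual oxidant, after confirming that a spike of about 5 µg/L survives 24 hours under the holding conditions. Only then would a negative result limit excretion to roughly less than 1 µg per fish daily.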